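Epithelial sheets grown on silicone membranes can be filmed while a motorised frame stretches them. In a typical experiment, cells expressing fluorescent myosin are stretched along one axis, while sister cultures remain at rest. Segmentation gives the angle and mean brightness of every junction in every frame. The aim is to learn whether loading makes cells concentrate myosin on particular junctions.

It is tempting to divide the brightness of junctions parallel to the stretch by that of transverse junctions. Stretching, however, swings already bright junctions into the parallel class, so this ratio can climb without any myosin being added.

Measure strength independently of direction. With θ as the junction's angle from the stretch axis, fit I(θ) = m + a·cos2θ + b·sin2θ to each cell in each frame. Calculate A = √(a² + b²) before any averaging, because pooled coefficients cancel when cells point different ways. Compare A and dA/dt from the onset of loading, using independent cultures as replicates and identical imaging settings. Noise inflates A, so estimate its floor by shuffling intensities among each cell's junctions.

Describe alignment separately by the absolute value of δ = ½·atan2(b, a). A difference in the projected score, A·cos2δ, without a difference in A points to reorientation.

Laboratories report mixed findings on whether stretch recruits myosin. Test this in your own cells, and give confidence intervals, since a small response may escape detection.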